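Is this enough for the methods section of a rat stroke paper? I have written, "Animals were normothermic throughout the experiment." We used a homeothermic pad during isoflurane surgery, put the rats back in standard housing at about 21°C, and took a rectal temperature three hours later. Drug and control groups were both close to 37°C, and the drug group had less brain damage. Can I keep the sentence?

No, because your readings skip the period when the rats were probably coldest. After isoflurane, temperature regulation can take much longer to return than alertness. At 21°C, controls included, expect a low near 34.5°C roughly 45 minutes into recovery, which may have largely resolved by your check. Stroke does not reliably supply a compensating fever, and even warmed animals may stay within 37–38°C.

For now, report only the times you measured. The evidence for the dip comes from rats without stroke, so test your own setup in sham and stroke animals with implanted loggers taking a reading every five minutes. Record the cage-side air temperature too.

Then repeat the drug comparison with cages resting half on a 37°C mat for about six hours. Record for a full 24 hours and extend the heating if anyone cools. Report each rat's lowest value, time to that value and duration under 36°C. Similar groups are not sufficient, since shared hypothermia might boost a drug's effect, though that possibility remains unproven.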